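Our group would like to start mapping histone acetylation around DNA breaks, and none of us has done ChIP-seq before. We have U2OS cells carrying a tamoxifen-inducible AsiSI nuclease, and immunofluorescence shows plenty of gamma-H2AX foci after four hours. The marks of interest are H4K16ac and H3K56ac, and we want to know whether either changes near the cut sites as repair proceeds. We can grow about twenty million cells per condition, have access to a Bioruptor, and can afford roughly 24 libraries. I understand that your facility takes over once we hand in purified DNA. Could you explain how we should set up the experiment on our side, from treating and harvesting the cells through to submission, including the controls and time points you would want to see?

I would use three conditions (vehicle, and 4 and 24 hours of 300 nM 4-hydroxytamoxifen) in two independent replicates. Sequencing both marks, total H3 and input makes 24 libraries, with H3 separating deacetylation from nucleosome loss. AsiSI keeps recutting, so these times compare early and prolonged damage. If yours is the auxin-degradable version, replace 24 hours with four hours of induction plus two to four of auxin to follow repair.

Fix in 1% formaldehyde for ten minutes at room temperature, quench with 125 mM glycine, scrape in cold PBS and freeze the pellets. Include protease inhibitors, 10 mM sodium butyrate and 5 mM nicotinamide from harvest onwards.

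On spare nuclei, try 10, 20 and 30 Bioruptor cycles (30 seconds on, 30 off), aiming for 200–500 bp after crosslink reversal. Save 2% as input, and incubate 10–25 µg chromatin overnight with 2–5 µg antibody. Capture on protein A/G beads, wash, reverse overnight at 65°C, treat with RNase and proteinase K, and column purify.

Pilot everything by qPCR, including IgG and gamma-H2AX, near three published cut sites and an uncut region. Many H3K56ac antibodies cross-react, so check yours against other acetylated H3 peptides first.

Aim to submit 5–10 ng per sample, measured by Qubit, with shearing traces and qPCR results, and request about 40 million read pairs each.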